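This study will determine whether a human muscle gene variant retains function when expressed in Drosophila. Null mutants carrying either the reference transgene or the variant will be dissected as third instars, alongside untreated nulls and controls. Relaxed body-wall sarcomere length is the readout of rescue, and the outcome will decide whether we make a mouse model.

Rescue will be judged at comparable fibre length. Sarcomeres lengthen with larval size, so a transgene that merely restores growth could appear to repair them in pooled means. Because reports are inconsistent, a pilot will check this dependence in our stocks.

We will measure only VL3, prespecify a window shared by all genotypes (provisionally 400–500 µm between attachments), and compare larval means within it, reporting exclusions and unmatched results. Controls will lack Tubby, which shortens sarcomeres. Crawling will be scored before the mouse decision, as weak contraction can lengthen sarcomeres indirectly.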